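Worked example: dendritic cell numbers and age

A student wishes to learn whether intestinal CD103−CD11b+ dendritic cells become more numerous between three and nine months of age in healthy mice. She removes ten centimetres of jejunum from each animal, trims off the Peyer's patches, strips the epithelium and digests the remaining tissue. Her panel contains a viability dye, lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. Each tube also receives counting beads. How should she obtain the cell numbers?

Most people would first remove the CD64+ macrophages and count the dendritic cells (DCs) that remain, and for these samples that is correct.

The approach becomes unreliable in mouse colon. There, about 30% of the CD64−CD24+CD103−CD11b+ gate expresses CD14, and this portion contains both CD26+ DCs and CD26− macrophages that lack the usual macrophage markers. Colonic samples therefore need CD14 and CD26 read together. The student's tissue, however, is jejunum. Both CD14+ populations are essentially absent from the small intestine of healthy adult mice, so her panel is sufficient.

She should select live, single, lineage-negative CD45+MHCII+ cells and exclude those bearing Ly6C or CD64. Next she gates CD11c+CD24+ cells, and within them the CD103−CD11b+ subset. The number of DCs in a tube equals the gated events multiplied by beads added and divided by beads acquired. After scaling for the proportion of the digest stained, she can compare recovered DCs per centimetre between the ages, treating each mouse as one replicate. No deduction for hidden macrophages is warranted.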